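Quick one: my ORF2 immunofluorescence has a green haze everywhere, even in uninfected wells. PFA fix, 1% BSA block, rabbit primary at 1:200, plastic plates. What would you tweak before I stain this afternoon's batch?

My best bet is too much primary with too little blocking.

1. Dilute the primary to 1:1,000, with a few wells at 1:500. Spin the secondary and use it at 1:1,000.
2. Block for an hour in 5% normal serum from the secondary's host species, and dilute both antibodies in it.
3. Wash three times for five minutes in PBS with 0.05% Tween after each antibody.
4. Before blocking, quench the PFA with 100 mM glycine for ten minutes.
5. Image in PBS, since medium fluoresces.

Before starting, look at an unstained, fixed well. If it glows too, the plastic or fixative is responsible, so switch to a red secondary. Include a secondary-only well today, as haze there but not in the unstained well implicates the secondary.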